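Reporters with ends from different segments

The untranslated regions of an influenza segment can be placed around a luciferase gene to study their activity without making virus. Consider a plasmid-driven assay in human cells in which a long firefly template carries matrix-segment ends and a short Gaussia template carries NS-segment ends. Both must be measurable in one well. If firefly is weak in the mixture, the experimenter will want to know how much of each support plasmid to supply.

Adding polymerase and looking for a higher firefly/Gaussia ratio is an unreliable approach. In HEK 293T cells, with reporters bearing the ends of the WSN nucleoprotein (NP) segment, extra polymerase without NP brings the normalised ratio closer to balance while reducing raw output, firefly most of all. Increasing polymerase and NP together raises firefly output. Excess polymerase is untested with matrix and NS ends, so the ratio alone is insufficient evidence for this pair.

The appropriate design has three arms: baseline, increased PB1, PB2 and PA, and all three increased along with NP. Filler plasmid keeps total DNA constant. Within each arm, the reporters are transfected separately and together, in four replicate wells, and read after 24 hours.

The normalised ratio is firefly/Gaussia in mixed wells divided by firefly/Gaussia from separate wells. Each of its four components is also compared with baseline, since a quotient conceals losses. The arm with both polymerase and NP increased is the one to expect to do best, and the experimenter keeps whichever gives the most raw firefly light in mixed wells.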